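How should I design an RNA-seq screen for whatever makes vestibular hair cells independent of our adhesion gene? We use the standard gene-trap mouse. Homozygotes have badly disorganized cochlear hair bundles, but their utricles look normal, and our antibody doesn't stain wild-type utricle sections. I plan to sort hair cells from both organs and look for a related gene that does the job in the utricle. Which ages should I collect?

**Best answer:** First establish that the utricle really is independent. Traps usually leave the coding exons intact, and splicing around the cassette can supply enough protein for one cell type while another fails badly. You could be screening for a substitute that doesn't exist.

Obtain a floxed allele that disrupts the coding sequence early, and cross carrier males to Sox2-Cre females. Backcross offspring with the deletion to remove Cre and match your trap's background, then intercross. Confirm protein loss by western blot with a validated antibody. Now score both organs in age-matched nulls, trap homozygotes and wild types, keeping heterozygotes as their own group. Assay the trap for correctly spliced transcript and full-length protein too.

Meanwhile, revisit that negative stain, which could have missed brief or localized expression. Check developmental single-cell data, or image entire hair cells carrying a tagged allele.

If null utricles are defective, both organs need the gene and the screen loses its premise. If they are normal, go ahead, using the expression time course to choose your ages.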